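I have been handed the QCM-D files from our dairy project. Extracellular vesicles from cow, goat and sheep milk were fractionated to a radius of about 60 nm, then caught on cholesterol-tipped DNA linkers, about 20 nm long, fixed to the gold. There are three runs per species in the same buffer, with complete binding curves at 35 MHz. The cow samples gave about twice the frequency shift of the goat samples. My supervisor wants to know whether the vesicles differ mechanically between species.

The twofold difference in binding is what I need to deal with first. These vesicles stand off the surface, and each one disturbs the flow around its neighbors even when they are sparse. In that geometry |Δf| counts bound vesicles, but ΔD rises only as about the 0.85 power of their number. Dividing one by the other would put cow about 10% below goat even if the vesicles were identical.

Could I extrapolate the ratio to zero binding? That works for particles adsorbed straight onto a sensor. Here the ratio keeps climbing as |Δf|^−0.15, so the intercept would reflect where each trace stopped. The quantity I want is a in ΔD = a|Δf|^0.85.

Buffer, linker and overtone already match, and I will check that the frequency exports are normalized alike. I will reset both baselines immediately before vesicle binding, because leftover linker signal would bend the curves. Then I will take each trace from where it clears noise and drift to where it levels off, bin it so the long final stretch does not outweigh the rest, and plot ln ΔD against ln |Δf|.

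Free fits should give straight lines with slopes near 0.85. Unless they point to a different common value, I will hold β at 0.85 for all nine runs and compute a = exp[mean(ln ΔD − β ln |Δf|)].

Two checks follow. ΔD/|Δf|^β should show no trend, and trimming every run to the range they all cover should leave a unchanged. If the species need different exponents, their prefactors cannot be compared, and I will read off ΔD at one shared |Δf|.

My table will list a, β, units and fitted range. Since a is an empirical index that also grows with particle size, I want to see the size distributions before calling any species softer.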